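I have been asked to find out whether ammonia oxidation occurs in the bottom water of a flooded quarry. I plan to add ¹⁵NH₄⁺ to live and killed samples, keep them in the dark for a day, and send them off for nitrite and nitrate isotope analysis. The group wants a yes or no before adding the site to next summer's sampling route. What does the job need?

The obvious thing is to look for labeled product in the live bottles and its absence in the killed ones. Is there any reason to do more?

I would want more if I were comparing rates that differed only slightly. There is a lake where mild acidification lowers rates calculated from ammonium's starting label fraction by 10–15%, although ¹⁵NO₂⁻ isotope dilution shows no drop. For a comparison like that, I would measure ammonium's label fraction at both ends of the incubation and recalculate before saying anything about inhibition.

But the group only wants a yes or no, so I will never divide by a label fraction. Unlabeled ammonium released during the day could make my signal somewhat smaller, but it cannot put excess ¹⁵N into nitrite or nitrate. The ordinary design will do, and these are my steps.

1. I will collect bottom water without aerating it and fill three live bottles and three bottles for killed controls.
2. I will autoclave the controls and let them cool, then add 1 µM ¹⁵NH₄⁺ to all six.
3. I will immediately filter and freeze a starting sample from each bottle.
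4. I will incubate everything in the dark at the bottom water's temperature and sample again after 24 hours.
5. I will have nitrite and nitrate analyzed together for concentration and ¹⁵N, since labeled nitrite may be oxidized onward.
6. I will subtract each bottle's starting excess ¹⁵N from its final value and compare the live gains with the killed gains and the analytical noise.

If label clearly accumulates in the live bottles alone, I will report that the water oxidizes ammonia. Otherwise I will report that no activity was detected. I am preparing six bottles and ordering only the product analyses.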